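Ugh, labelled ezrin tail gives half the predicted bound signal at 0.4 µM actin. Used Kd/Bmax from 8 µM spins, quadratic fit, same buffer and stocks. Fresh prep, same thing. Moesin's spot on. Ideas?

I'd suspect ezrin's apparent Kd and Bmax don't carry over to 0.4 µM actin, even though moesin's do. If 8 µM actin is well above Kd, those spins barely constrain affinity. Moesin may bind tightly enough to escape this. Even a well-constrained quadratic fit may not transfer, for unclear reasons.

1. Refit with Kd fixed severalfold higher to see if it fits equally well. Either way, titrate both tails by pelleting at 0.4 µM actin, matching label and temperature and scaling up the volume. Use those measured occupancies for any per-molecule comparison.
2. Check actin recovery on a gel, since the roughly 0.1 µM that stays monomeric now matters, and the tails might stabilize filaments differently. If it's low, add equimolar phalloidin.
3. Check that supernatant plus pellet equals input. If ezrin is sticking to tubes, add 0.1 mg/ml BSA.

If those pass, vary the labelled fraction at constant total ezrin. Signal that isn't proportional suggests the dye weakens binding, so move the label.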